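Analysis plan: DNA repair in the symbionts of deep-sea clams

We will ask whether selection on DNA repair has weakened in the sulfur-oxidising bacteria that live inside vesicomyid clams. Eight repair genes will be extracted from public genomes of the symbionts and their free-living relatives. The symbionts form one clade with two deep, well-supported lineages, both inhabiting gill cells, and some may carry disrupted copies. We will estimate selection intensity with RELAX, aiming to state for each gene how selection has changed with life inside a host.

A single symbiont-wide fit could classify a gene as intensified even though it is significantly relaxed in one lineage. RELAX applies one parameter, K, to every test branch, so it cannot express relaxation (K < 1) and intensification (K > 1) at once. We do not presume that such a conflict exists in these bacteria, but will check all eight genes, including those intact in every genome.

The two deep lineages will be registered as the subclades before any model is fitted. A fixed set of free-living branches will be registered as the reference.

Each gene will have one codon alignment, with disrupted codons recorded and then masked. We will fit three models to it. The first will test all symbionts, the second only the first lineage, and the third only the second lineage. In the latter two, symbiont branches outside the test set will remain unclassified. They will never enter the reference, so both lineages will be measured against the same free-living branches.

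Significance will come from the likelihood ratio test against K = 1. We will apply the Benjamini–Hochberg procedure at 5% to the sixteen lineage tests, and separately to the eight symbiont-wide tests. Each lineage estimate will then be compared with its symbiont-wide counterpart, and significant shifts in the contrary direction will be flagged.

Inactivating mutations will be placed on the phylogeny and read alongside these estimates. Gene loss will be called from the mutations themselves, because functional genes can show relaxation and a pseudogene restricted to one tip may produce no significant shift.

Where the lineages agree in direction, the symbiont-wide K will be our summary. Where they differ without both reaching significance, we will show all three estimates and state which are supported. Where they shift significantly in opposite directions, we will report two lineage-specific findings and draw no symbiont-wide conclusion for that gene.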